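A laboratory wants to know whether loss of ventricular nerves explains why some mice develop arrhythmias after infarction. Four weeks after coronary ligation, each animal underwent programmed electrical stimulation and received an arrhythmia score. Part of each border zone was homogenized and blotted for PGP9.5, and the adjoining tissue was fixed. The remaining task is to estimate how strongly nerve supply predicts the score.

Most people would first regress the score on normalized band intensity. That predictor, however, largely reflects muscle. PGP9.5 is the enzyme UCHL1, and cardiomyocytes make roughly three quarters of it in healthy mouse ventricle. They also produce its rise after infarction, so a positive slope could suggest nerve sprouting in hearts that have lost nerves. The exact share rests on limited evidence, and checking it requires denervated or cell-specific knockout tissue.

Build the predictor from the fixed tissue. Co-stain sections for PGP9.5, cardiac troponin T and tyrosine hydroxylase, matching depth, orientation and distance from the scar. Set thresholds against myocyte staining, and keep only fiber-shaped profiles outside myocytes. Inspect the masks carefully, because border-zone muscle can be bright.

Divide fiber area by myocardial area and average the fields to obtain one density per heart. Confirm that tyrosine hydroxylase supports the pattern, and record myocyte size, since enlarged cells spread fibers apart. Then regress the arrhythmia score on fiber density. Report the blot separately as total myocardial UCHL1.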